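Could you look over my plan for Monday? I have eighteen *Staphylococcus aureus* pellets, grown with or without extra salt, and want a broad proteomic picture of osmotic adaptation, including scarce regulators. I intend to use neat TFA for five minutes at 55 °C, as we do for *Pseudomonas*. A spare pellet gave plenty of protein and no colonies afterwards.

Peptide identifications arise only from proteins that are released and digested, whereas blank plates reflect death and assays reflect bulk protein. Your checks can therefore pass while TFA leaves you roughly a third of the peptides that bead-beating would give in *S. aureus*.

Bead-beat on Monday, using buffered 8 M urea, 0.1 mm silica and three 45-second rounds at 6.5 m/s, separated by 90 seconds.

The penalty is uncertain for your strain. To measure it, compare identifications from split-culture triplicates of both preparations, equally loaded and identically acquired, with match-between-runs disabled.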